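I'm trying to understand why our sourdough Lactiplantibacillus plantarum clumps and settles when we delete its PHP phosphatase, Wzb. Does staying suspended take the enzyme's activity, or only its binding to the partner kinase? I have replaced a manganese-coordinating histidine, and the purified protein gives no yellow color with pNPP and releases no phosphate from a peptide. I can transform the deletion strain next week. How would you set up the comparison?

Ordinarily people would complement now and read rescue as evidence for binding alone, but your mutant might still dephosphorylate the kinase. That behavior is thinly documented, so test it directly.

Make the motif III arginine-to-alanine mutant too. Give both mutants and wild type two hours with phosphorylated kinase, then immunoblot. Divide each phosphotyrosine-to-kinase ratio by the no-enzyme ratio. Transform with a stable, folded mutant that stays near one when wild type falls. Continued clumping then implicates catalysis, whereas restored suspension with hyperphosphorylated kinase favors a noncatalytic function.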